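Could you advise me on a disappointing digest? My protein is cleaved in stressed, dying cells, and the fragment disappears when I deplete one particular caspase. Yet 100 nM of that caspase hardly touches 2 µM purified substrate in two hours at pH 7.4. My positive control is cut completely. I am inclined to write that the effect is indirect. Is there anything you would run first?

Vary pH first, because dying cells can acidify and your control substrate may have different preferences. Caspase-8, for instance, cuts gasdermin E poorly in standard buffer but much better at 6.5, at caspase-3's site, Asp270, and apparently bypasses caspase-3 in acidified cells. That evidence is slim, so test your own pair. Repeat your digest in MES/HEPES buffer at pH 7.4, 7.0 and 6.5, with and without enzyme, adding inhibitor and cleavage-site mutant controls at 6.5. Compare them on one gel. Then measure your stressed cells' internal pH and judge cleavage at that value.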